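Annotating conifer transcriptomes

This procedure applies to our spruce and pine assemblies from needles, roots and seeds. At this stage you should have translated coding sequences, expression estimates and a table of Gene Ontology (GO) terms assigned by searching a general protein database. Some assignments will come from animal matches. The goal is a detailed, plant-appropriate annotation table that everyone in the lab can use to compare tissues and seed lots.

1. Build the allowed vocabulary upward, starting with every term experimentally supported in any green plant. Do not start by cutting forbidden branches out of GO. Some broad terms were defined around animals, yet curators used their descendants or regulators for plants, so cutting removes real functions. Use the whole clade because conifer records alone are too sparse.

2. Include terms constrained to occur only in green plants, even those without annotations, because curation lags behind known biology.

3. Add every ancestor and log which terms brought it in. The log lets you explain odd entries later.

4. Flag conflicts with the taxon constraints and count them, since their frequency is unknown. Examine the supporting annotations individually. A real plant process stays even under a forbidden ancestor. Effects on other organisms stay if relevant to your project. Annotations that look computational despite a manual evidence code go. Recompute the ancestors afterward so that rejected records leave nothing behind.

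5. Decide how to handle animal ancestors introduced by valid terms. You can follow only "is a" and "part of" links, and keep such ancestors in the graph without displaying them. Neither remedy has been tested, so inspect the output.

6. For each prediction outside the vocabulary, follow every upward path and take the most specific allowed ancestor on each. This preserves information that deletion would lose and may give several replacements. Store the original alongside them, because they are hypotheses.

7. Audit both losses and survivors. Explain every experimental annotation removed, and find the source of every animal term retained. Search the exclusions for valid but unannotated functions, such as seed dehydration, and add them manually.

8. Test against held-out experimental annotations before claiming better accuracy. The procedure is supported by worked plant examples, and a gain in accuracy has not been shown.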